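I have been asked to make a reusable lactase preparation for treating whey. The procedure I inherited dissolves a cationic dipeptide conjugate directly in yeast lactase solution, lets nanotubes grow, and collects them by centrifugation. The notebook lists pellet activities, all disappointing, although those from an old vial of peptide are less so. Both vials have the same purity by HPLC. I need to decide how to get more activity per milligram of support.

My first instinct is to add more peptide, but what does the enzyme actually meet? Initially, it meets free monomer, which can inhibit an enzyme that tolerates finished tubes. Stored powder can partly assemble, which would explain the better vial. This inhibition is known for RubisCO, so for lactase I must check. I will assay enzyme alone, with fresh monomer, and with isolated tubes at equal peptide concentrations, and examine both powders by electron microscopy.

If only monomer inhibits, I will change the order:

1. I will briefly sonicate 10–20 mM peptide without enzyme and leave it for three days at room temperature.
2. I will spin at about 400,000 g for an hour at 4 °C and discard the supernatant. This is essential because assembly leaves monomer behind.
3. I will resuspend in fresh buffer in which lactase is negatively charged, add enzyme for 16–20 hours at 4 °C, and pellet again.

Across several enzyme loads, I will calculate recovery as total pellet activity divided by that of matched free enzyme.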